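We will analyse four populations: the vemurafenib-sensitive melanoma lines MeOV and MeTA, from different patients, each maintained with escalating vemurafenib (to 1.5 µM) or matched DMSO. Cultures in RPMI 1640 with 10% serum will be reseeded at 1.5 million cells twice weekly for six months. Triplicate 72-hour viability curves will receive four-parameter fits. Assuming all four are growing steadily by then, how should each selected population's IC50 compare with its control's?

Each selected population shares its control's origin, medium, solvent and time in culture, so general adaptation to passaging should largely cancel. A mix-up would not, since drug would favour any resistant intruder. However, that requires a handling accident followed by substantial takeover, whereas sensitive melanoma lines routinely adapt to vemurafenib within months. It is an unlikely explanation, especially for both lines, and routine STR profiling at the end would settle identity.

The pairs may also differ in growth rate and residual drug at plating. Slower growth can raise a 72-hour IC50, but with all four growing steadily I'd expect roughly twofold effects at most, smaller than the likely shift. Washing the cells, plating them alike and normalising each population to its own vehicle wells limits the effect of carryover.

Both selected populations should therefore have clearly higher IC50s than their matched DMSO controls. My rough expectation is severalfold to tens of times higher, probably in the micromolar range, given steady growth at 1.5 µM. MeOV and MeTA need not shift equally. Report each ratio separately, and give a lower bound if a selected curve never reaches half inhibition.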